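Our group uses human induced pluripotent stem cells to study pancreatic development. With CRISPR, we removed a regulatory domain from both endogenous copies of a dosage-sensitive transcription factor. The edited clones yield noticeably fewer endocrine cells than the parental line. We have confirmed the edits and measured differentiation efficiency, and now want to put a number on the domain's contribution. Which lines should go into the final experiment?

Matching gene copies does not guarantee matching protein. Deleting a regulatory domain can double or triple a factor's abundance, concealing part of even an obvious defect. Make deletion-over-null clones now, plus heterozygous and complete nulls. Stain a retained epitope in stage-matched progenitors and calculate (mutant − null)/(parental − null) from geometric mean fluorescence. Differentiate both deletion genotypes, but base your estimate on whichever scores nearest one, with heterozygous nulls controlling for copy loss. Evidence comes from one mouse factor, so your staining must establish whether this happens in your cells.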